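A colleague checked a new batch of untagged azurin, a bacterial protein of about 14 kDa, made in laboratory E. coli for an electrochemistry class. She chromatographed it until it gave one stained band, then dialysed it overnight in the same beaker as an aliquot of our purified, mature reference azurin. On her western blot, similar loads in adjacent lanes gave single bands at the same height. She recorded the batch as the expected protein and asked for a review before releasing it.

Her comparison is appropriate, and I agree with the conclusion.

A pure standard can be a misleading guide to position when the test lane contains whole-cell lysate. Material in lysate can slow a small protein, leaving it above an identical purified copy. In that situation, the reference should be mixed into lysate from cells lacking the target. Here, the batch had already been purified, and dialysis put both preparations into the same buffer. Neither lane contained lysate, so direct alignment is the right test and no extra reference lane is needed.

I would sign off this batch, and later ones, by the ordinary procedure.

1. Confirm from the records that the batch and reference are meant to be the same mature, untagged protein, since a tag or retained leader would alter the mass.
2. Prepare similar amounts in the same reducing sample buffer and heat them together, so that they denature equally.
3. Run them in neighbouring lanes with a ladder covering the low mass range. Keep the loads modest enough to give sharp bands.
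4. Transfer under conditions suitable for small proteins, probe with the azurin antibody and take an unsaturated image.
5. Check that the batch gives one band, level with the reference and near the expected mass.
6. File the image with the batch record. If the positions differ or additional bands appear, repeat the gel and investigate processing or degradation if the difference persists.

Her blot meets the acceptance rule. It supports identity and size within the resolution of the gel, although it does not measure copper loading or redox activity. The batch can go forward to the usual functional check for the class without repeating the western.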